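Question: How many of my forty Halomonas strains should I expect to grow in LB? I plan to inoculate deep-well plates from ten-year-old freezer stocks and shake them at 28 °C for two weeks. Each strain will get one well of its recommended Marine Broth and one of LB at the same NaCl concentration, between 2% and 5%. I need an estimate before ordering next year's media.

Best answer: Most people would ask whether such old stocks are alive, but your Marine Broth wells will tell you that.

I'd look instead at the assumption that one ingredient can keep its old setting while everything around it is replaced. What an organism needs of one component can depend on the rest of the recipe, so an adequate amount can become inadequate without changing at all.

That happens with NaCl when Halomonas moves into LB, where it often needs more. Nobody knows why, although losing the other salts in Marine Broth lowers total salinity and may contribute. Expect many strains to grow and a sizeable minority to fail. If you read those failures as a need for marine nutrients, you'll overestimate how many need special medium.

Failure at matched NaCl doesn't establish a missing nutrient. You can expect roughly three in four such low-salt failures to grow at 8% with no supplement. Set up your main plate with 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, counting any salt in premixed powder. Run 2% alongside, since some strains prefer it. Subculture the positives in the same medium, and base your Marine Broth order on the strains that fail at matched, 2% and 8% NaCl.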